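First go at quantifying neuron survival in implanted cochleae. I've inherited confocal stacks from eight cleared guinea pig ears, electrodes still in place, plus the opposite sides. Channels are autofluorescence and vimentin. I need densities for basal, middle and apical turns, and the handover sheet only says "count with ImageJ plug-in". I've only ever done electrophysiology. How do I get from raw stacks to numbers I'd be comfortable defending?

I'd count neurons in single autofluorescence slices and divide by the area of Rosenthal's canal. The plug-in is probably ITCN, although old macros or results files may confirm that. Get it from UC Santa Barbara's Center for Bio-Image Informatics, because the version on the ImageJ website may lack the threshold field, in which case it runs at 0.0 and overcounts. Vimentin mainly shows non-neuronal cells and fibrous tissue around the electrode.

Open the stacks in Fiji through Bio-Formats, check the pixel calibration and have someone code the filenames. For each turn, take about five near-midmodiolar slices, 30 µm apart to avoid recounting cells. Match locations between sides, and exclude electrode shadows, which mimic neuron loss. Trace the bony canal, including empty space, because outlining only survivors hides degeneration.

Set ITCN's width to your measured soma diameter in pixels (expect roughly 15 to 20 µm) and minimum distance to half that. Untick dark peaks for bright cells, start the threshold at 0.1 and tune it on a few images, then freeze the settings.

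Validate against about 20 fresh, hand-counted images spanning all turns and both sides. Aim for agreement within about 10%, with similar errors in implanted and opposite ears. If that fails, count cells with visible nuclei in Cell Counter, which is manageable for 16 ears.

Report neurons per 10,000 µm², averaged per turn per ear, and compare sides within animals, so n is eight. State the plug-in's source and settings, and recheck the threshold if healthy ears average above 30, as about 20 is typical. Measure some soma diameters too, since shrunken cells appear in fewer slices and exaggerate loss.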